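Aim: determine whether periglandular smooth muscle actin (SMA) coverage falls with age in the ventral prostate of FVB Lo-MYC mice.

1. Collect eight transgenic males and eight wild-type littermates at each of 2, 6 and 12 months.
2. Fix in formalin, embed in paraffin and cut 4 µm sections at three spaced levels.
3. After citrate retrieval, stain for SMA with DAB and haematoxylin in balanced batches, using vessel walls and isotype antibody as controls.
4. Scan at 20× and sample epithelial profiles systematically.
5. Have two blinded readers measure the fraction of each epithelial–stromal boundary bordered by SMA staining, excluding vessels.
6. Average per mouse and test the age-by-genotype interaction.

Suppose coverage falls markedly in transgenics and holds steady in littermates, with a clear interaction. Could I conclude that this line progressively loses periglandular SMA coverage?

Measuring SMA around a gland is easiest when the gland has a clear outline and a thick muscular sheath. Mouse ventral prostate has only a thin sheath, so oblique cuts or weak staining can produce apparent gaps. However, age-matched littermates share that anatomy, batches are balanced, and vessel walls confirm staining within each section. Technical gaps are therefore unlikely to explain a marked decline confined to transgenics.

Neoplasia adds other complications. Lo-MYC glands develop intraepithelial lesions and may become invasive by the oldest age. Selecting only intact, rounded glands could exclude the most affected tissue, but systematic sampling of epithelial profiles avoids that bias. Measuring the epithelial–stromal boundary also prevents cells piling into the lumen from diluting the result, as they would in a measurement of stained area. Enlarging glands might outgrow their sheath, and new invasive profiles might never acquire one. Both would still be real reductions in the fraction of boundary covered, so they offer explanations for the finding without undermining it.

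SMA also does not identify smooth muscle uniquely, because reactive myofibroblasts express it. Their appearance would tend to preserve measured coverage, making them a poor explanation for a fall. Conversely, muscle cells could survive while losing SMA expression. That would matter to a claim about cell death or proven invasion, but the proposed conclusion concerns only SMA coverage.

Different mice are examined at each age, so the study cannot follow an individual gland. It can nevertheless establish an age trend in the line. Stable littermates argue against ordinary ageing, and the interaction, calculated from mouse averages, tests the relevant difference directly.

Provided the decline runs across the three ages as supposed, it is reasonable to conclude that this line progressively loses periglandular SMA coverage in the ventral prostate between 2 and 12 months. The risk of an artefact producing that pattern is low, and confidence in this descriptive reading is high. The study should go ahead as planned.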